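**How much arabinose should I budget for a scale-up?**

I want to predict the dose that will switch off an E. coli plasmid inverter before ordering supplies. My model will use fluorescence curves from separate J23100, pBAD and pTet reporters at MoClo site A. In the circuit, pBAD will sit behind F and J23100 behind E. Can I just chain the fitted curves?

Those curves could give you the wrong dose. The four-base scar upstream can shift expression over tenfold, and you've picked weak sites for both pBAD and J23100. Stabilize the parts before fitting. For every promoter, pTet included, insert 36 random bases between scar and promoter and screen about two 96-well plates against a target output. Check regulated promoters induced and uninduced, with their regulators. Retest and sequence matches, then build with those spacer-promoter pairs. This works although the mechanism remains unconfirmed. Base your order on an arabinose titration of the finished circuit.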